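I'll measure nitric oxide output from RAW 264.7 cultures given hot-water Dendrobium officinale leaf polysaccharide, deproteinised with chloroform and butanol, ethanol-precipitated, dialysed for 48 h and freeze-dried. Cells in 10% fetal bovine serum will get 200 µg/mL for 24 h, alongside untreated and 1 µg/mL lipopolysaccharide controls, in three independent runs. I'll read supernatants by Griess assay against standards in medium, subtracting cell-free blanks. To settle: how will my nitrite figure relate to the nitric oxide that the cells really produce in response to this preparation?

Your standards contain nitrite added directly to medium, whereas your samples contain whatever nitrite remains after the cells' nitric oxide has reacted. Much of it becomes nitrite in aerated medium, but some becomes nitrate, particularly through reaction with superoxide, and a little escapes or binds to other molecules. The standards cannot correct for that. As a rough estimate, nitrite represents half to three quarters of the total in activated macrophage cultures. The fraction may shift somewhat between stimuli, but is unlikely to erase or create a clear induction.

The treated wells also contain the extract, which your standards lack. Any leaf pigment or nitrite it carries is removed by a cell-free blank containing the same dose. A blank would not reveal suppression of the Griess colour by reducing compounds, but precipitation and 48 hours of dialysis should remove most ascorbate and free phenolics. Substantial interference from a mostly neutral polysaccharide at 200 µg/mL is unlikely, and a nitrite spike into that blank would confirm recovery.

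Cell death could lower output, but this is an ordinary, generally well-tolerated dose for such polysaccharides, and the solvents should be gone after dialysis and drying. Even if some cells were lost, nitrite would still reflect what that culture produced. It would only understate the output per cell.

You can therefore treat your figure as a sound relative index of real nitric oxide production accumulated over 24 hours, and as an underestimate of the absolute amount, probably by up to about twofold. A clear rise over untreated cells means that they made more in response to this preparation. Report it as µM nitrite, adding a nitrate reduction step if you need a closer total. Crediting the response to the polysaccharide itself would be a separate claim that requires excluding endotoxin, although any nitric oxide induced by endotoxin would still be real.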